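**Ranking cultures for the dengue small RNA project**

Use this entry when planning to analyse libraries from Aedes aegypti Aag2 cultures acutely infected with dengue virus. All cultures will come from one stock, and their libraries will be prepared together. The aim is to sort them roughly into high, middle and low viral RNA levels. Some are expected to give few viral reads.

1. Check the purpose. Declaring a stock uninfected requires RT-PCR, because sequencing can miss densovirus entirely in Mos55 cells. Here you are ranking acute dengue infections in Aag2 cells, where viral small RNAs track viral RNA levels, so counts are a reasonable guide.
2. Divide dengue reads by total reads and multiply by one million, because library depths differ.
3. Group similar values together, since the comparison is approximate.
4. Report the high, middle and low groups from these counts, without adding another assay.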